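A target behind a barrier can seem absent or unresponsive merely because the test cannot reach it.

Gently isolated leaf hairs, for example, appear to lack pectin after a short stain, yet colour well after an hour. Hairs shaken loose violently colour within minutes, probably because injury gives the dye a way in.

Likewise, a reagent that attacks the inner face of a membrane transporter can appear to inhibit it only partly. Too little reagent is entering the cell, and sufficient detergent makes inhibition complete. In both cases, better access changes the answer.

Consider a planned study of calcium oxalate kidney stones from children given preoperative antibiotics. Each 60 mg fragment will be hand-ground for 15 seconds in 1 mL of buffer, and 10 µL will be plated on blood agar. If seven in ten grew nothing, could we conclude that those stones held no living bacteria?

This negative also comes from incompletely opened material, where contents tend to be underestimated. Bacteria take the place of the pectin or transporter, and unbroken mineral probably shields them. Some colonised stones would be declared sterile. Unlike those targets, however, bacteria must survive the opening.

Counts can lie near the limit of 100 colony-forming units per mL, so homogenisation affects positivity itself. Brief grinding misses around a quarter of positives, on thin evidence, and brief bead beating appears to liberate more than it kills. Beat once with metal beads in a reinforced tube, for 15 seconds at about 8,000 rpm. Even then, report “no growth detected”, since anaerobes and very sparse organisms will be missed.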